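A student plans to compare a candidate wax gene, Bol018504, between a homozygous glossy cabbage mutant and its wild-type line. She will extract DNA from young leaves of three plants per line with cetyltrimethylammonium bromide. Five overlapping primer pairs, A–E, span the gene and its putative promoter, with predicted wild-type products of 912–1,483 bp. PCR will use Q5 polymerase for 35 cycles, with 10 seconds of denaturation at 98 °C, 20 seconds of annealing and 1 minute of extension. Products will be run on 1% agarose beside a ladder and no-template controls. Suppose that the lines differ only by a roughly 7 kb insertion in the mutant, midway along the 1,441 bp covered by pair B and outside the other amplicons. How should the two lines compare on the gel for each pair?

Pairs A, C, D and E should give matching bands of the predicted sizes in both lines. Pair B should give a 1,441 bp band in all three wild-type plants and no specific band in the three mutants. The no-template lanes should be empty.

The four unaffected pairs copy identical sequences in the two lines. Both B primers can still bind in the mutant, but they now span about 8.4 kb. Q5 needs roughly 20–30 seconds per kilobase on genomic DNA, and often more for long targets, so a one-minute extension reliably copies only about 2–3 kb. Strands from either primer will stop within the insertion, before reaching the other primer's site, which prevents exponential amplification. Because the mutant is homozygous, it has no normal allele to supply the short band.

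The other four products would show that the mutant DNA is amplifiable, but a missing B band could also mean a deletion or an altered primer site. To reveal the insertion, she should repeat B with an extension of about 6–7 minutes and look for an 8.4 kb product.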